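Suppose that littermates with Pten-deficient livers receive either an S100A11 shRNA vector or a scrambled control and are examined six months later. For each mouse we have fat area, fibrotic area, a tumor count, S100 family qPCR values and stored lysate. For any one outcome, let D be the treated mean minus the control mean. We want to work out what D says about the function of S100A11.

Blot both groups' lysates for S100A10 and S100A11 before interpreting D. Write the outcome as f(a, b), where a and b are S100A11 and S100A10 protein relative to controls. Then D = f(a, b) − f(1, 1), which isolates S100A11 when b = 1.

Lasting knockdown can make b < 1, unseen by qPCR or brief culture, though this needs checking in each model. Lower b reduces fibrosis and favors tumors, potentially inflating one benefit and hiding another. For fat, labs dispute the sign, so if b falls, measure f(1, b) by silencing S100A10 alone.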